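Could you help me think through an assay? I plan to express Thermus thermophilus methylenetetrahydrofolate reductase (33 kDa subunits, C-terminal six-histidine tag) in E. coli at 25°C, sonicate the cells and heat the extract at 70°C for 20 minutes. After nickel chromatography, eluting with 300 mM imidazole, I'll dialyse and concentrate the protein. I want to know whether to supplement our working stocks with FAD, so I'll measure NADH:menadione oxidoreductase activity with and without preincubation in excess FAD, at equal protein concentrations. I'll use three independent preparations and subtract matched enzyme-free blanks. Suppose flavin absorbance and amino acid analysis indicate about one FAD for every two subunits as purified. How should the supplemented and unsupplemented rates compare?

The telling detail is one FAD for every two subunits. Electrons pass from NADH to menadione through the bound flavin, so about half of your subunits cannot contribute as purified. Substoichiometric flavin is common when an overexpressed protein holds its cofactor noncovalently, since supply in E. coli can fall short and some is lost during heating, washing and dialysis.

Could the histidine tag be responsible for the empty sites? To spoil your comparison, it would have to leave those subunits unable to take up FAD at all. That seems unlikely. Every subunit carries the same short tag, including the half that already bind flavin, and badly misfolded protein should mostly precipitate during 20 minutes at 70°C. If the tag merely weakened binding, excess FAD would compensate. Both arms also use the same tagged protein that will make up your working stocks, so I see no reason to remove it.

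At equal protein concentrations, expect the supplemented rate to be roughly twice the unsupplemented rate, as occupancy rises from about 0.5 towards 1. The gain would be somewhat smaller if loading is incomplete, and the exact ratio also depends on whether neighbouring sites influence each other. Your matched blanks, containing the same carried-over FAD, will account for nonenzymatic NADH oxidation.

Calculate the ratio within each of the three preparations. A consistent increase near twofold means you should supplement the stocks.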